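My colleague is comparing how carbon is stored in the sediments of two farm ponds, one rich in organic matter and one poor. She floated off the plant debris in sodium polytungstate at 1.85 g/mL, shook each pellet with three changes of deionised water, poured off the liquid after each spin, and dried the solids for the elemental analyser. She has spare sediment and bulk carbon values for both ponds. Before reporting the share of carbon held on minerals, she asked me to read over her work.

I would repeat the separation and omit the water changes. Polytungstate leaves the particles loaded with sodium. As rinsing dilutes the salt, they tend to disperse and release organic matter, and no spin brings back what has dissolved. In topsoil, three washes can remove roughly a tenth of total carbon. Richer material tends to lose more, so treating both ponds alike does not protect her comparison.

She should first analyse the reagent powder to confirm that its C and N are negligible, because standard polytungstate can carry nitrogen. After separation, she should aspirate the liquid, dry the unwashed pellet at about 50 °C, weigh it with its salt and grind all of it. Any carbonate needs removing by acid fumigation of weighed subsamples, and the analyser operator should be told about the salt.

Mineral-associated C (g/kg sediment) is then measured C (g/kg) × salt-inclusive fraction mass / starting dry mass. The pools should sum to nearly the bulk value.

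The size of the loss in pond sediment is uncertain. Comparing the new values with her washed ones will show it.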